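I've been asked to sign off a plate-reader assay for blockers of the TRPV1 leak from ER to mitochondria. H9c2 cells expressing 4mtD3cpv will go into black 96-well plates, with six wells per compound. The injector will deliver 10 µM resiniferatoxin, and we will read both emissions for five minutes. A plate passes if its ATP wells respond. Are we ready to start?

An inhibition assay needs a visible uninhibited signal, and this one certifies its plates with a different, much stronger stimulus. Such a test can succeed while the signal of interest is buried in the baseline. Blocked and unblocked samples then look identical.

That is what I expect here. Under the microscope, 4mtD3cpv registers ATP in these cells but not the resiniferatoxin leak, probably because matrix Ca²⁺ stays well below its 0.6 µM Kd. I see no reason to count on a plate reader doing better. We could pass every plate and overlook every blocker.

So we aren't ready. I'll give up the ratio for the more sensitive mito-R-GECO1, and pilot one plate, since its success in imaging doesn't guarantee a whole-well signal. The 10 µM dose stays. Each well needs its own baseline and readings about every 5 seconds straight after injection, because by 30 minutes the effect is a decrease. I'll include vehicle, a matrix pH check, and 10 µM 5′-iodoresiniferatoxin both before agonist and alone, as it can lower the signal itself. We start screening only if agonist wells separate clearly from vehicle and blocked wells.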